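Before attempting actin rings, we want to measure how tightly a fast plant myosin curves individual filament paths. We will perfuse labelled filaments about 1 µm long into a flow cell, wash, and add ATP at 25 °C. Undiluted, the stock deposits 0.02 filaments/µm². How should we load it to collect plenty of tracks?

The natural choice is the maximum, which calls for thought because output often falls when an input is pushed too far. In yeast, for example, two strong DNA nicks flanking a gene array can add fewer repeats than a strong and a weaker one. In ring assays, loading well above 15 filaments/µm² delays and suppresses rings, apparently because crowding keeps filaments in streams aligned by perfusion.

That effect requires neighbours close enough to move collectively, which begins at roughly 5–20 filaments/µm². Here each short filament has about 50 µm² to itself, so there is no crowd to constrain its path. Dilution would merely sacrifice tracks. Load the stock undiluted, wash, add ATP, and measure each path's turning in degrees per micrometre.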